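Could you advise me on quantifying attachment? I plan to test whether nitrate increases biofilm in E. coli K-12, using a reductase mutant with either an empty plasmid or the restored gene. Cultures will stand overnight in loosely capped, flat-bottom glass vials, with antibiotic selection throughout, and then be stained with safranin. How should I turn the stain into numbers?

Most people would ask about plasmid loss, but your continuous selection should cover that. I'm more interested in the fact that each vial offers two places to live. Lump together groups that respond differently, and one can dilute or cancel the other. Mice in choice tasks tend to switch sides after errors when engaged, yet adding in their disengaged, one-sided spells makes them appear to repeat mistakes.

Your informative group is probably on the oxygen-poor base, and the distracting one at the waterline. Extracting them together could make successful complementation look like failure.

In Shewanella plate assays, anaerobic respiration can build biofilm chiefly on the bottom, while an empty plasmid can inflate the ring enough to mask a twofold change in crystal violet. Your vials may do likewise, so find out. Include plasmid-free parent and mutant, and grow every strain with and without nitrate. Before extraction, photograph each dried vial from the side and beneath, and score the regions separately. If the ring is heavy or varies between strains, take your numbers from the base images.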